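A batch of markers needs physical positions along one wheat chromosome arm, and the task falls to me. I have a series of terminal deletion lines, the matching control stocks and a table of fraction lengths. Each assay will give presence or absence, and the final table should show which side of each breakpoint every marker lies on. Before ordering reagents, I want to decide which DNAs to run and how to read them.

The usual move is to call a marker proximal as soon as one deletion line retains it, but that trusts the line to have lost everything past its break. Chinese Spring 4AL-13 hasn't. It is listed at 0.59 yet keeps sequence from near the tip, probably as a reattached piece too small for banding to show. Separately, the fraction lengths on that arm misorder several distal breakpoints. Most 4A lines show no hidden fragment, and the frequency on other chromosomes isn't established. I could rely on one line if dense genotyping had confirmed a simple deletion in that stock, but all I have is the table.

Would replicates protect me? No, because they would measure the same real DNA again. A tip control would help only if it happened to fall inside the retained piece.

What I can use is nesting. Whatever survives a large terminal deletion has to survive all the smaller ones.

First, I'll assay the series side by side with euploid DNA, the nulli-tetrasomic lacking my chromosome, and arm-specific controls. Second, I'll arrange the breakpoints to fit the patterns of all the markers, using the table as a first guess. Third, and most important, I'll write "proximal" only where the line in question and every line broken more distally are positive.

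Fourth, I'll look for a line holding markers that less deleted lines lack. If no reordering removes the conflict, I'll suspect a fragment and put those markers in a bin of their own, using the other lines. Fifth, I'll compare against a genetic map, since my patterns won't fully locate such a piece.

For any old single-line call, I can run that line beside an independent one broken clearly farther out, with the same controls. Repeatable presence in only the first makes the call unsafe, whether from rearrangement or wrong order. I'm ordering enough reagent for the entire panel.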